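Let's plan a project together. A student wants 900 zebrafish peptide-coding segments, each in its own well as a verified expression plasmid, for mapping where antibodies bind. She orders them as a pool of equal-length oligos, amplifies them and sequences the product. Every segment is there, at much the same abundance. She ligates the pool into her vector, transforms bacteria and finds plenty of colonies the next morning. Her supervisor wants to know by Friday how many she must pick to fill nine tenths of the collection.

Notice that her read counts were taken before ligation. She will be picking colonies, and ligation, transformation and plating can change abundances more than PCR does, even when the inserts match in length and ends. A simulation from her counts is therefore a best case. It might be ten percentage points too high, or more than forty. Those sizes rest on little evidence, the cause is unsettled, and some pools come through evenly. Until she measures hers, she should allow for recovering only half.

So what does she do? First, she estimates her independent transformants, aiming for far more than she will pick. Liquid outgrowth should be short, since sister cells make more colonies without adding anything new.

Next comes the step I most want you to remember. She scrapes representative plates bearing many more colonies than she plans to pick, and sequences those plasmids with minimal amplification. She saves the other plates from that transformation for picking.

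She then downsamples the counts from before and after cloning to equal totals and compares them. Poor correlation, vanished segments and a higher Gini coefficient, meaning greater inequality, all signal skew.

She also sequences a few dozen clones individually. These cannot establish coverage, but they estimate u, the share of picks that are pure and readable, and q, the share of those without errors.

Now write this down. A segment with frequency p on the plates has probability 1 − (1 − u·p·q)^N of being recovered in N picks. She averages over all 900, entering zero for unseen segments, and finds where the curve reaches 90%. What if it flattens first? Then she reclones independently or has the missing segments remade as a smaller pool. Even tripling her picks will hardly find segments that are barely on the plates.

Finally, she picks in batches, plotting distinct perfect segments against picks. She revises the forecast if she falls behind, and stops when finding another segment costs more than remaking it.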